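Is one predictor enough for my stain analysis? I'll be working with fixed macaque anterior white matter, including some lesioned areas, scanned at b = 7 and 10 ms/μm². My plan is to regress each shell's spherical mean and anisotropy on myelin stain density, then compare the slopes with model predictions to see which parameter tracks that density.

Yes, one predictor is enough for that question.

The trouble you may have heard about arises when the predictor is myelin dispersion. Used alone, it picks up the effects of correlated features and gets confidently assigned to a swap between compartment fractions. It takes a regression on density and dispersion from both myelin and Nissl stains to bring out fibre dispersion instead.

Your predictor is myelin density. In tissue and shells like yours, rising density maps to intra-axonal signal replacing extra-axonal signal whether or not the other metrics are included. Adjustment might alter the slope values, but you are asking which parameter wins, and that stays the same.

So register the myelin sections, calculate density per voxel, and fit y = a + b × density for the mean and anisotropy of each shell. Compare those four slopes with the pattern predicted for each candidate change. Plot them against the winner, as you would for any model comparison, and go ahead with your single regression.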